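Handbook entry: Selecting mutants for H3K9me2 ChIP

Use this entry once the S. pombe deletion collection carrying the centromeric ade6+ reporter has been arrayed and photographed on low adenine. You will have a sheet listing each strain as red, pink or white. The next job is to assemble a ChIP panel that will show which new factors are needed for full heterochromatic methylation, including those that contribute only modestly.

The shades on your sheet come from a pigment that accumulates when ade6+ is silent. Deletions may also change pigmentation by other routes, so a panel filled with pink strains risks wasting much of the ChIP effort.

1. Repin the whole array in quadruplicate on PMG lacking adenine, with other required supplements. Repinning only pale strains would make colour an entry requirement.
2. Include wild type, clr4Δ and sir2Δ. Incubate at 32°C for about five days, until sir2Δ separates from wild type, which shows that mild defects are detectable.
3. Score growth as 1 (strong), 2 (intermediate), 3 (just above wild type) or 4 (wild type).
4. Advance every 1 and 2, and add nothing for colour alone. White colonies identify severe defects about as well, but class 2 is around fourfold richer in known silencing genes than the pink class.
5. Divide known genes by total strains in each class, because this cutoff rests on limited evidence. Extend it if known genes continue into class 3.
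6. Before ChIP, confirm deletions by PCR and look for at least doubled native centromeric transcripts by RT-qPCR. This removes incorrect strains and reporter-only effects.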